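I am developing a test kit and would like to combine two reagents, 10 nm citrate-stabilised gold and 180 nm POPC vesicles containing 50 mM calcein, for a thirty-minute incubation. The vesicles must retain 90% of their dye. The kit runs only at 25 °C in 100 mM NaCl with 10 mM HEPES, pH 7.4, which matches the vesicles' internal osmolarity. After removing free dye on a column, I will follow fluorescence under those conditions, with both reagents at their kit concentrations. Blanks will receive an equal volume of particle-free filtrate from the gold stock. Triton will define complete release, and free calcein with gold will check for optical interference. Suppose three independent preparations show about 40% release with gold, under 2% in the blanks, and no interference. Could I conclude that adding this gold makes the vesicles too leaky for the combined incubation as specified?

Calcein at 50 mM largely quenches its own fluorescence, so the signal rises when dye escapes and is diluted. Vesicles can lose dye through age, handling or osmotic shock, and the gold stock brings citrate and water that might disturb them. Your filtrate blanks receive the same liquid in the same volume, though, and they lose under 2%. That ties the extra signal to the particles. Any free dye left after the column would appear in both sets from the start.

Could the gold change the brightness without letting dye out? It absorbs strongly near calcein's emission and can quench nearby molecules, but your free calcein control shows no such effect at the kit concentration. Quenching of escaped dye would in any case tend to hide leakage. An artificially low Triton reading would inflate the percentage, but the full-release signal would have to be underestimated about fourfold to turn a true 10% into 40%. Nothing in your controls suggests an error approaching that size.

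Citrate-stabilised gold may well aggregate in 100 mM NaCl, so the membranes could be meeting clusters as well as single particles. That would matter if you were making a claim about how isolated 10 nm particles act on a bilayer. Here you are using the kit's own buffer, temperature and concentrations, so any aggregation is part of what the kit will do. Similarly, you cannot tell whether some vesicles empty completely or all of them leak a little, but your specification concerns total retention, and it fails either way.

Provided the 40% is reached within your thirty minutes, you have about 60% retention against a requirement of 90%, reproduced in three independent preparations, while the blanks retain more than 98%. Further characterisation would cost time with very little prospect of closing that gap. So yes, you could conclude with high confidence that this gold makes these vesicles too leaky for the combined incubation as specified. Run the test as designed, and if those are the numbers, reject that combination.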